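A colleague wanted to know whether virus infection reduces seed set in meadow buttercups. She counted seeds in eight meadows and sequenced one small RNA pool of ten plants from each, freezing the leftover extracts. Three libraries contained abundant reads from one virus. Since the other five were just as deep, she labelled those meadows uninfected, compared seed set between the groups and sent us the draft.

The uninfected group is defined entirely by missing small RNAs. These molecules are products of the host's silencing response, and plants can carry virus while making very few. Equal depth therefore does not mean equal sensitivity, and the three strong libraries offer no assurance about the other five. Her control meadows might be the most widely infected, while each strong library might reflect a single plant. The seed comparison could hide an effect or even reverse it.

She should rebuild the infection variable before interpreting anything. All eight pools need RT-PCR, using primers that match her assembly, positive and negative controls, and sequencing of the products. Unexpected positives warrant fresh extractions. She should then assay all ten plants from each pool that amplifies and calculate each meadow's positive fraction with a binomial interval. Leaf symptoms are no substitute.

Seed set can then be related to measured infection, allowing for plants sharing a meadow, although this will show only association. Without those assays, the draft has no established uninfected group and the comparison should be withdrawn.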